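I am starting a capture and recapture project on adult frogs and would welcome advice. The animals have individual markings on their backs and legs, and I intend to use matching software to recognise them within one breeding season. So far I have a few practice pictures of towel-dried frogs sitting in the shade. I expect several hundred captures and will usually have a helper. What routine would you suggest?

Change the photography first. Folded legs hide pattern, and dry skin casts tiny shadows that confuse software even in shade. Submersion suppresses the shadows and shine, while gentle restraint makes the pose repeatable.

Rinse each frog, then have your helper dip it briefly, back upwards, in a plain container of shallow, clean, amphibian-safe water. They should hold the ankles and draw the legs back without twisting them, fully extending them or covering markings. Photograph squarely through a calm surface, under an umbrella and without flash. Adjust exposure to bring out the pattern, orient the images alike and select the whole body and legs.

On days without help, let the frog move freely in the water. Expect roughly one true match in five to miss first place, so inspect at least ten candidates, which should recover about nine in ten or better.

These expectations may not carry over to your species or lighting. Search for verified recaptures in a full-sized database and count the fraction falling outside the first 1, 10 and 20 places.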